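An acceptance rule designed around the clearest examples tends to reject real but less obliging ones. Its survivors then make the original picture look better than it is.

Users of our protein service encounter this when they insist that two members of a membrane complex each capture the other. True subunits often manage it only one way, possibly because they detach during handling. The complex is then reported with too few members, although native gels show them travelling together.

Now consider a question for our genomics service.

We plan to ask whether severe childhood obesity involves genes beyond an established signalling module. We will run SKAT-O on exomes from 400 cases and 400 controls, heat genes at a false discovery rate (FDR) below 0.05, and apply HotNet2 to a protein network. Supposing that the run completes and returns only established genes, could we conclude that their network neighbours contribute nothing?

This inference treats candidates barred at the entrance as though they had been examined, when the barrier itself removes weak positives. The significance requirement matches the demand for two-way capture, modestly associated neighbours match the rejected subunits, and connectivity is the gel evidence that could have supported them. The module would look too small and too familiar, so you could not exclude its neighbours.

Although HotNet2 diffuses heat, too little travels to recruit unheated genes. Treat it as a filter, and supply network genes with FDR < 0.5. Usually fewer than 20 pass, in which case supply the 20 highest ranked. Use −log p for their heat and zero for the rest. We discourage local FDR inflection cutoffs, which are unstable. If nothing new emerges, report the question as unresolved, and do not enlarge the list to 50 or 100, where fewer than half the reported genes may be causal.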